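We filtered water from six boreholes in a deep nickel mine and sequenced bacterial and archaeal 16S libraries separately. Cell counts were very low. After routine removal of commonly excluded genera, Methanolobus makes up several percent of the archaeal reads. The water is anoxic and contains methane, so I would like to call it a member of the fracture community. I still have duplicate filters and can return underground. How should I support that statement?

Your reads come from all the amplifiable DNA that reached the tube, whether from fracture water, mine plumbing, handling, or reagents. When the water supplies very little, the other sources can make up much of the library. They can include methanogens, which have appeared in extraction blanks. Common exclusion lists miss these because the work behind them concentrated on bacteria, so neither surviving your filter nor suiting methane-rich water establishes residence.

Several percent is no assurance either. Wherever you remove a fraction f of a library, the remaining proportions rise by 1/(1 − f). There is no known safe cutoff, and the source and frequency of methanogens in blanks remain uncertain. Yours may be real, and you can test that.

First, resample with field blanks and mine service water. Process these and your duplicate filters with extraction blanks and no-template controls, sequencing even the apparently empty reactions.

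Second, and most importantly, put every control through the archaeal PCR as well as the bacterial one. A clean bacteria-only blank says nothing about Methanolobus.

Third, compare unfiltered variants at single-nucleotide resolution, noting read counts and how many libraries contain each. Sharing with laboratory blanks implicates the laboratory, whereas sharing only with field controls implicates sampling.

Fourth, investigate matches before discarding them. A sample rich in the variant can seed a blank through aerosols or misassigned barcodes. Revisit excluded genera too, since reads under roughly 97% identity to references could be misnamed inhabitants.

Fifth, get a second opinion from SourceTracker, with controls as sources, remembering that unsampled contamination can land in "unknown." An independent extraction, genome, or culture adds support.

Finally, say "probable resident" for recurring variants absent from suitable controls, and "possible contaminant" for comparable representation in both. Until you have controls, give the percentage of filtered reads and state that the sequences fit the chemistry but their origin is unresolved. Sequencing unused reagents from the original lots would help only in part.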